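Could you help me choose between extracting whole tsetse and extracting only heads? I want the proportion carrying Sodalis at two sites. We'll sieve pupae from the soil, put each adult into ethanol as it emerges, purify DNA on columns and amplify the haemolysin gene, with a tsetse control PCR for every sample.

Most people would worry about inhibitors from whole insects, but your columns and control PCR cover that.

A subtler issue is that a whole-body extract can't distinguish an animal's residents from organisms in its food. That is why surveys of trapped tsetse do better with the head plus proboscis: swallowed trypanosome DNA reportedly clears from heads within 24 hours, but lasts up to eight days in abdomens, inflating apparent infection.

That error requires a blood meal, however, and flies preserved at emergence have never taken one. Any Sodalis in them has been carried through the pupal stage. Discarding the abdomen would only lose the midgut, one of its main homes. Extract the whole flies and run your PCRs as planned.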